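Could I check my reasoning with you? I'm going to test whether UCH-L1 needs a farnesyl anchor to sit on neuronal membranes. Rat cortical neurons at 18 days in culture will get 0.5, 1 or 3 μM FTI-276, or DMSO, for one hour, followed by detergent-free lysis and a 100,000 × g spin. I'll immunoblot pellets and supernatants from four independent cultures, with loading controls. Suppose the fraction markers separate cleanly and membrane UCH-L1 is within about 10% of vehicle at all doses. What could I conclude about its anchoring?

FTI-276 blocks farnesyltransferase, so it stops new farnesyl groups from being attached. It doesn't remove existing ones, and the thioether bond to cysteine essentially lasts for the life of the protein. A farnesyl-dependent membrane pool would therefore shrink only as the old molecules were degraded and replaced with unmodified ones.

So how much gets replaced in an hour? UCH-L1 is an abundant, fairly long-lived neuronal protein. Even with a half-life of only a day, you'd lose roughly 3% of the existing pool, assuming immediate and complete inhibition. That sits comfortably inside your 10% window. Higher doses can't speed it up, and clean markers and four cultures only establish that you measured the unchanged pool well.

That means you'd expect this result whether or not UCH-L1 needs a farnesyl anchor. You could say that one hour of treatment doesn't displace it, but the anchoring question would remain open.

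I'd express tagged wild-type UCH-L1 alongside a C220S mutant, which lacks the cysteine in the proposed C-terminal CKAA farnesylation motif, and fractionate both. Those mutant molecules can never acquire the anchor there, so equal membrane association would be good evidence that it isn't required. If you keep the inhibitor, treat for several days as viability allows, or follow only newly made protein, and confirm that the drug worked by looking for the slower-migrating, unfarnesylated form of HDJ-2.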